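Why would a reaction continue after its enzyme has been left out? In protein-making mixtures assembled from purified parts, one such enzyme arrives as an impurity in the other components. The control reads high, hiding the benefit of supplying the enzyme deliberately. Biochemists respond by testing each component, then dropping or cleaning the carriers. More generally, an omitted input can enter with something that nobody thought of as a source.

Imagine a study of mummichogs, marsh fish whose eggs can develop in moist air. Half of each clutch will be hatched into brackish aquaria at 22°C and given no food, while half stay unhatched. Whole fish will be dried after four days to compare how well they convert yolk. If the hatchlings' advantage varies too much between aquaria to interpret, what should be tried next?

More aquaria would be the usual answer. But the water and tank walls may be carrying food, much as those purified components carry enzyme. Microbes and debris are available only to hatchlings, and could raise their apparent efficiency by different amounts in different tanks.

This is a suspicion borrowed from frogs, whose larvae can fill their guts and pass feces within two days in apparently clean water while siblings on land stay packed with yolk. To test it, repeat the split and inspect both groups under a dissecting microscope at matched ages, starting at hatching. Record yolk, foreign gut contents and feces separately, and restrict yolk claims to samples before ingestion. If that window is too short, try rinsed larvae, filtered water and frequent container changes. These should delay ingestion, but check the guts again before crediting any size difference to yolk.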